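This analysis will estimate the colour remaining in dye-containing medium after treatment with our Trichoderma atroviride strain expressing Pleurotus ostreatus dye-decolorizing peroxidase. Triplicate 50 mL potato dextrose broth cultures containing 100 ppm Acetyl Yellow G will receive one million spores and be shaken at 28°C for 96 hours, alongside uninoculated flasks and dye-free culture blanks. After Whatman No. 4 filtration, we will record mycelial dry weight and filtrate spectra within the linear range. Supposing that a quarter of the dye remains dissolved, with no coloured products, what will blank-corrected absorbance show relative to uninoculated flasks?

No untransformed Trichoderma is included, so removal by native enzymes or binding to mycelium cannot be separated from the action of the introduced peroxidase. That would matter for crediting the enzyme, but this analysis estimates only the colour remaining after treatment with the whole strain. Dye removed by any route is absent from the filtrate, so the reading is unaffected. We will subtract the dye-free culture blank from treated filtrates, and the broth background from identically filtered uninoculated controls. Within the linear range, absorbance at the dye's maximum should be about 25% of the uninoculated value, with the same band shape. This corresponds to roughly 25 ppm remaining, or 75% decolorization.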